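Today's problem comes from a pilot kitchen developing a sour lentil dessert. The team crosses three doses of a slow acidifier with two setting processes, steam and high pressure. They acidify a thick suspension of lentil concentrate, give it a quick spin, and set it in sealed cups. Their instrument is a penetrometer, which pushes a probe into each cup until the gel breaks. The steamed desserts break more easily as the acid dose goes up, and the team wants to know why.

You may want to say that acid weakens the network. But a probe breaks a gel at its flaws. Acid can make a suspension gel slightly before processing, and a modulus of just tens of pascals can hold bubbles through a quick spin. Steam merges those bubbles into voids, while pressure shrinks them. So we need to separate the network from its holes.

First, put each unset suspension on a rheometer. Divide the loss modulus by the storage modulus, G′. A ratio below one warns you that air may stay in.

Second, measure G′ on the finished gels. Use a rough plate, find the linear range with a strain sweep, and stick to one frequency, say one radian per second. This gentle test is generally less sensitive to voids than breaking is.

Third, compress matching cores twice. Record hardness, and divide the second force area by the first for cohesiveness.

Fourth, slice open every treatment and photograph it. An electron micrograph shows too small a patch.

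Fifth, and this matters most, read those results together. Are hardness and cohesiveness down, with steady G′ and bigger holes? Suspect defects. Are hardness and G′ both down, with no holes? A weaker network is plausible. Are both up? That supports reinforcement.

Sixth, if the holes differ, try degassing before gently adding the acidifier, always remixing gently after centrifuging. This control is unvalidated, so confirm that voids decrease, then see whether hardness returns. Coarse protein aggregates could also cause softness.

Along the way, record pH, and if you ever test calcium chloride, include a pH-matched control. Weigh any expelled liquid too. Losing a mass fraction s raises protein concentration from c to at most c/(1 − s), which may firm the pressurized cups.

Finally, these expectations apply to starchy pulse concentrates. Isolates may behave differently, and air matters less in mixtures that stay fluid during degassing.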